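Can a control contain more signal than the sample? Some fluorescent sensors report tension in tissue by glowing for longer. A shortened version, built to bear no load, can glow longer still, possibly through altered shape or unintended attachments. Subtracting it gives negative tension. In general, a reference designed to be inactive may have a signal of its own.

**Exercise**

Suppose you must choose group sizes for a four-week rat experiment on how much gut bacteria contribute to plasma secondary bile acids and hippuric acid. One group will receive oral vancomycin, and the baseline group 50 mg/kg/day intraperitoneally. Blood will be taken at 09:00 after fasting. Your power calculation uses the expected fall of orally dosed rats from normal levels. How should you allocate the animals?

**Solution**

The calculation assumes that a treated baseline sits at normal levels. If that baseline shifts towards the treatment, the available difference contracts. Here the injected rat is the shortened sensor, although the gap should narrow without usually reversing. The experiment would be underpowered, and extra replicates would only estimate the wrong quantity more precisely.

Repeated intraperitoneal vancomycin lowers both secondary bile acids and hippuric acid in rats, despite leaving mainly through the kidneys. It probably reaches gut bacteria. Therefore allocate animals to five groups: untreated, two vehicles and two drug arms. Power each drug-versus-vehicle contrast using pilot variance on a log scale, allowing for a smaller fall after injection and for cholic acid varying a thousandfold among controls.

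Budget for faecal drug and community measurements in both drug arms. Include taurine-conjugated primary bile acids, whose rise indicates gut exposure more selectively than falling hippuric acid, but do not count on that rise after injected vancomycin.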